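Measuring a receptor's downstream messengers is intended to show how much signalling survives when its expression is reduced. With the constantly active receptor US28, however, expect about half the signal after removing nine tenths of the protein, probably because a little receptor nearly saturates the pathway.

Growth tests of RNA splicing are similarly undemanding. Yeast that must splice a reporter to survive need so little product that a mutant can grow despite a clear shortage on a protein blot. Neither output falls in proportion to its source.

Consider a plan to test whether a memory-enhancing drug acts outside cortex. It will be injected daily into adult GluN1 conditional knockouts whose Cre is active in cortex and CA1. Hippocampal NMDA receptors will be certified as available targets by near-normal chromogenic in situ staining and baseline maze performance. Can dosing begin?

The certification rests on two equally disproportionate outputs. Staining resembles the messenger signal, with positive cells probably concealing negative neighbours, and maze learning resembles growth. Available targets would be overestimated, so a weak drug response might wrongly exclude hippocampal action.

Dosing should wait. Even slight fading in a Cre-active region can accompany loss of NMDA currents from around half its neurons. Record CA1 cells individually in several age-matched mutants and floxed controls, using magnesium-free solution. Cells with receptors retain slow events in 20 µM NBQX and lose them in 50 µM D-AP5. Among synaptically active cells, report the proportion lacking these events, with a confidence interval.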